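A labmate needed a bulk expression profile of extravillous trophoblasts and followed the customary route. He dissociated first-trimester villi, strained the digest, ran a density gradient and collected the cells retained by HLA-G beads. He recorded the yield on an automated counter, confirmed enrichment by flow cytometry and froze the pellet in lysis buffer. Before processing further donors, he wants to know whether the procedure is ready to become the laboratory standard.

The procedure needs one more stage, in which he examines the eluate and sorts its contents by size. Villous digests contain torn pieces of syncytiotrophoblast that show weak HLA-G staining and can persist through a 70 µm strainer, Percoll and the magnet. Having many nuclei, they contribute RNA out of proportion to their number and make the profile look more syncytial than it is. A cytometer may either exclude them or score them as positive, so his enrichment figure offers little protection.

The revised protocol should read as follows.

1. Collect the retained fraction in approximately 1 mL of cold buffer, and work on ice.
2. Add Hoechst to a small sample and classify a few hundred objects under the microscope, noting their widths. The wanted cells are small and mononucleated. Syncytial pieces are some 25–80 µm wide, with 5–15 nuclei in one continuous cytoplasm.
3. Disperse the suspension across a dish and use a micropipette to withdraw the large pieces, keeping some as a reference. When few cells are needed, pick the small ones instead.
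4. Where picking is impractical, try a mesh near 20 µm, guided by the measured widths. This is an unproven shortcut, so check what passes and what is lost.
5. Count again, aiming for no pieces in 600 objects, which gives a 95% upper limit of about 0.5%. Retain a sample to stain for HLA-G and hCGβ.
6. Spin for 5 minutes at 300 × g and 4°C, wash once in 1 mL of cold PBS, respin, aspirate and lyse without delay.

A good preparation will be rich in HLA-G and MMP2 and poor in CGB transcripts relative to the reference. Carryover has been little studied and probably shifts between digests, so each donor needs a count. The lysate already frozen cannot be cleaned and should be labelled as potentially mixed.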